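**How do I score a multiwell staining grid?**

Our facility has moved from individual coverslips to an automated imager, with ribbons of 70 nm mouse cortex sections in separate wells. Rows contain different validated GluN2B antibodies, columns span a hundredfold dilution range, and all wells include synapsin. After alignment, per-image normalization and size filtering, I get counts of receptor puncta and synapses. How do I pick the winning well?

People usually pick the highest synapses-to-puncta ratio, but that can reward a well that misses most synapses. With your processing, both counts shrink together along a row, so the ratio barely moves even when detections fall by a factor of about two to eight.

Use that ratio to choose the row. Next, divide each well's synapse count by its imaged volume and choose a column before this density drops, going further only for a markedly better ratio. Few titrations support this pattern, so duplicate your chosen row to check it.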